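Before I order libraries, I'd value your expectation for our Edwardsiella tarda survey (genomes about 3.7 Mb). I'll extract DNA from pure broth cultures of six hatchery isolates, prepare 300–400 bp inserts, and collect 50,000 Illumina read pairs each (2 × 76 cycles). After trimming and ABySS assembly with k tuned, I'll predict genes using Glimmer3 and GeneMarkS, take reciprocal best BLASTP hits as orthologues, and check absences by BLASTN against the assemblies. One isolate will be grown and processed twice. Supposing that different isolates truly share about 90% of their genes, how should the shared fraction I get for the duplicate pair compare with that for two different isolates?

The duplicate should approach 100% only if each assembly recovers nearly every gene. Here, 50,000 pairs supply 7.6 Mb, or about twofold coverage before trimming. Roughly 13% of bases will go unread, and at k = 25 the k-mer coverage is only about 1.4-fold. ABySS will discard much of this and return short, scattered contigs, with few complete genes. Tuning k cannot supply the missing overlaps.

Identical processing does not cancel this loss, because each library misses different regions. If a gene had, for illustration, a 30% chance of being detectable in the other assembly, the duplicate would share about 30% and different isolates about 27%. Modest differences in read yield could outweigh that gap, while preferential assembly of repeats and multicopy plasmids would distort it. BLASTN against the same incomplete assemblies cannot confirm absence.

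The duplicate will therefore probably look nearly as different as two separate isolates, with both shared fractions far below 90% and no dependable ordering. Most apparent gene differences will be sequencing gaps. About 1.2–2.5 million pairs per library would give 50–100-fold coverage, at which the duplicate should approach 100% and different isolates about 90%. Absences should then be checked by mapping reads.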